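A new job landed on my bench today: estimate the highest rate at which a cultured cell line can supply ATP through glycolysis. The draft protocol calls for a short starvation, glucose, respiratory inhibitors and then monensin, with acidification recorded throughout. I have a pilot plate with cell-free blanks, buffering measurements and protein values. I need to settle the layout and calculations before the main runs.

What would this assay read if the cells had no sugar? Theory says zero, but after these drugs it can read 15–20% of the glucose value. My blanks contain no cells, so they will miss that signal. The respiratory correction will miss it too, because that term vanishes once respiration stops.

I therefore need wells with only glutamine and wells with only pyruvate, starved, injected and timed exactly like the rest. A flat trace before the drugs would settle nothing.

For every group, I will subtract the blank, divide by that medium's buffering power, count one ATP per proton and normalize to protein. That gives G for glucose and an apparent capacity, B, for each control. I will report both, along with B/G and each experiment's G − B, and calculate any derived index both ways.

The expected size rests on little evidence, and subtraction assumes that glucose leaves the background unchanged. If the absolute number matters, I will check whether acid production exceeds lactate release by about B in the glucose wells.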